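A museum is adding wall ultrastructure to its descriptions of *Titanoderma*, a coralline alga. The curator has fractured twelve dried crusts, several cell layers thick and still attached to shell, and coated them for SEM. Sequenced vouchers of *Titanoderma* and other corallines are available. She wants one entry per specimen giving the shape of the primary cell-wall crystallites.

An imaged outline depends on the crystallite the alga formed, any later alteration, and the viewing angle. To describe the alga reliably, we need the place where that outline is clearest.

In the related *Lithophyllum*, that place is the hypothallus, which shows regular rhomboidal plates. In the same plant, the perithallus and usually the epithallus show ragged shapes or granules. Dissolution and recrystallization are a possible but unproven cause. Because a thick crust is mostly perithallus, convenient fields can make a plant with plates look granular, and taking more of them only repeats the error. It follows that tissue must be chosen first.

1. Survey each vertical fracture at low magnification and locate the hypothallus against the shell. If it is damaged, seek prostrate cells overgrowing a buried conceptacle roof, near the pore canal.
2. Magnify the boundaries between neighboring filaments, since cross walls within a filament carry little or no primary calcification.
3. Select the outermost layer, whose crystallites lie parallel to the membrane. Exclude the radial secondary rods and granular lumen lining.
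4. Judge shape face-on, since a plate seen edge-on resembles a rod. In *Lithophyllum*, expect thin, packed rhomboids about 0.3–0.4 µm across.
5. Confirm in several cells, enter the tissue beside the shape, and compare only matching tissues.
6. Without hypothallus, try epithallial and meristem side walls. If those show only irregular grains, enter "undetermined."

This reasoning rests on limited qualitative evidence from *Lithophyllum*, and results from other labs are mixed, so it may not transfer. Before writing any entries, the curator should compare tissues within her sequenced *Titanoderma* vouchers. She should also examine the hypothallus of the other corallines, because published clade schemes use epithallial and meristem walls, and hypothallial rhomboids may occur in other clades.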